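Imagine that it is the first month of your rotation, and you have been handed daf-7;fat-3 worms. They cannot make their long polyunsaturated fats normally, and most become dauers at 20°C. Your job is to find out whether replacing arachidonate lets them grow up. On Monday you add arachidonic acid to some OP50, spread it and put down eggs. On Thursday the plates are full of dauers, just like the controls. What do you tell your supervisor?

You say that the question is still open, and you ask for a vial of methyl arachidonate. When lipid goes into the food at the moment of seeding, its chemical form can decide the answer. The methyl ester can reduce dauers at a dose where the free acid does nothing detectable. We suspect better membrane permeability, but that remains an assumption. Would the sodium salt help? Probably not, since buffer turns salt and acid into the same thing.

So next Monday, make a 100 mM ester stock in ethanol. You want 50 µM across the whole agar volume, which for an 8 mL plate means 4 µL, stirred into the bacteria right before spreading. Give controls 4 µL of ethanol. Keep cholesterol at 13 µM, add 80–100 eggs, and count after 72 hours at 20°C, expecting that some dauers may remain.

We know little about other doses and strains, so carry the free acid along for comparison. And if nothing rescues, look for arachidonate or its products in washed worms before you abandon the idea.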